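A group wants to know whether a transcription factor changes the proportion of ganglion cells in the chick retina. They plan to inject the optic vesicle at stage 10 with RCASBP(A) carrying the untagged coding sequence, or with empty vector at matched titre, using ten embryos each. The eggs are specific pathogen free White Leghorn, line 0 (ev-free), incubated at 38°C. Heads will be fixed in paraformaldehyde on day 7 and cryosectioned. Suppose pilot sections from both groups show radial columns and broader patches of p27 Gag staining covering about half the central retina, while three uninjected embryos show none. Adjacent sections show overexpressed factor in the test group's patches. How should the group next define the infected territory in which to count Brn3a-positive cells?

The pilot shows Gag in columns and patches covering about half the central retina in both groups. The straightforward choice is to stain Gag and Brn3a together and count within the Gag-positive territory. Let us see whether anything here undermines that.

Endogenous viral proteins can make Gag staining misleading in chickens. These embryos are ev-free, however, and all three uninjected controls are blank, so that explanation has little support. The radial columns also fit infection of progenitors whose descendants stay roughly aligned across the retina.

If a careful count still gave the wrong answer, the likeliest reason would be that Gag marked virus without marking exposure to the factor. RCAS can lose its insert as it spreads. But adjacent sections show overexpressed factor in the test patches, which argues against widespread loss. Defining territory by the factor itself would also leave the empty-vector group without an equivalent boundary.

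Timing could produce a similar mismatch, because this virus needs dividing cells and ganglion cells are born early. A patch infected late might contain ganglion cells that formed before the virus arrived. Injection at stage 10 precedes their birth, though, so this is more likely to dilute an effect than to invalidate the comparison. It does favour outlining whole radial territories over demanding Gag in each counted cell, which could selectively exclude early-born neurons. It is also difficult to assign a cytoplasmic viral signal to individual crowded nuclei.

The group should therefore use p27 Gag, co-stained with Brn3a and a nuclear dye, to outline infected territory through the full retinal thickness by the same rule in both groups. They should count Brn3a-positive nuclei as a fraction of all nuclei there, treating each embryo as one replicate. The two precautions are to draw outlines blind to group with the Brn3a channel hidden, and to match central retinal positions, since differentiation spreads outwards from the centre. I am fairly confident this standard approach is sound, and the pilot gives no reason to build a tagged virus.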